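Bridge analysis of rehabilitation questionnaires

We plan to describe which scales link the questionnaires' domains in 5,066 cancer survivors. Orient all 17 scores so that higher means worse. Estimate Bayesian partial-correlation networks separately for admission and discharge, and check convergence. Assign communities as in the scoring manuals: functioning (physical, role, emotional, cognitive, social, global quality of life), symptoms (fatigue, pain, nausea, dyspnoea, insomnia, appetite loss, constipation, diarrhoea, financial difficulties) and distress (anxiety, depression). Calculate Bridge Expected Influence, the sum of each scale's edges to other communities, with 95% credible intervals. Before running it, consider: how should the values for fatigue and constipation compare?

Bridge Expected Influence depends on where the community boundaries fall, and financial difficulties sits among the symptoms although it is not a bodily complaint. Moving it elsewhere would add just one edge to each of the two sums, namely its partial correlation with fatigue or with constipation. Both should be small after conditioning on the other fifteen scales, roughly 0.05 or less. Reassignment could noticeably change the value for financial difficulties itself, or for social functioning, but it is far too little to reverse this comparison. We will keep the manual's grouping.

Fatigue should have a much higher value than constipation and will probably be among the strongest bridges in the network. It should retain positive edges to physical, role and cognitive functioning and to global quality of life, perhaps with a smaller one to depression. Because every score is oriented so that higher means worse, these edges will add together. Constipation should have weak edges overall, and its likeliest partners, such as appetite loss, nausea, pain and diarrhoea, lie within its own community and do not count.

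As a rough expectation, fatigue will fall around 0.5 to 0.8 and constipation around 0 to 0.1. With 5,066 patients, individual edges should be estimated to within about 0.03 either way, so the two credible intervals should be clearly separated at both admission and discharge. We would describe fatigue as a major link between domains and constipation as peripheral.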